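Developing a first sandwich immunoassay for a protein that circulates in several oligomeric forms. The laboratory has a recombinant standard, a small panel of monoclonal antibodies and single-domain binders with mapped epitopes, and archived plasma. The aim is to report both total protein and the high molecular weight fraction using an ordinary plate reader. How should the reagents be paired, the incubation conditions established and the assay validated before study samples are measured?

I would build two ELISAs, one for total protein and one for the high molecular weight (HMW) fraction, and check both against plasma separated by size exclusion chromatography (SEC).

For total protein, pair noncompeting binders whose epitopes lie away from oligomer interfaces. Screen both orientations using plasma as well as standard. If the forms respond unequally per subunit, dissociate samples and standards with a pretreatment the epitopes survive, such as acid or SDS followed by neutralisation or dilution.

For HMW, use a form-selective binder if you have one. Otherwise, capturing and detecting through the same epitope excludes monomer, but can still detect dimers and trimers. If those circulate, remove them by SEC or a validated selective protease digestion, then use the total assay. A binder can occasionally break up oligomers even from an epitope far from the interface, which would make HMW read low. Check your chosen binders by running HMW material on SEC with and without an excess of each, and replace any that shifts it to smaller forms.

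Start with these conditions:

- Titrate capture at 1 to 5 µg/mL, coated overnight at 4 °C, against biotinylated detector at 0.05 to 1 µg/mL. Single-domain binders usually capture better when biotinylated on streptavidin plates, with an HRP-conjugated detector.
- Block with 1% BSA, wash with PBS containing 0.05% Tween 20, and add nonimmune IgG to the diluent against heterophilic antibodies.
- Incubate samples for two hours and detector for one, shaking at room temperature, then develop with streptavidin-HRP and TMB. Compare sample incubations of one hour, two hours and overnight, since dilution can shift the oligomer distribution.

Then validate with the protocol fixed:

- Confirm parallelism in at least six plasmas, spike recovery of 80 to 120%, and no hook effect.
- Run low, middle and high controls over six runs, aiming for CVs below 15%, or 20% at the quantification limit.
- Test depleted plasma, haemolysis, lipaemia, anticoagulant and freeze-thaw cycles, comparing fresh with archived material.

The recombinant standard may not resemble the circulating forms, so calibrate HMW against an SEC-characterised plasma pool. Freeze enough single-use aliquots for the whole study, and report relative units until equivalence is shown.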